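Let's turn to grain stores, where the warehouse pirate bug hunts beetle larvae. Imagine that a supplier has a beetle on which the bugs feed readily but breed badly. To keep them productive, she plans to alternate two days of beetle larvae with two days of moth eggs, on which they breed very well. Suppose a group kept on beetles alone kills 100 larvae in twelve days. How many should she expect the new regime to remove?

A quick answer of fifty could be about three times too high, because it gives a well-fed bug the appetite of a malnourished one. After two days on eggs, a bug can apparently manage on its reserves until eggs return. It need not eat much just because beetles are all there is.

So we need two multipliers. One is the share of time with beetles, which is 0.5. The other is how hard the bugs feed during that time, compared with bugs on beetles alone, and we start that at 0.3. One hundred times 0.5 times 0.3 gives fifteen larvae.

Now, I have borrowed 0.3 from slender evidence on a related bug, so she should measure it. She runs both regimes for several cycles with equal, ample larvae, counts survivors at every changeover, tracks predator deaths, and corrects using jars without predators. The ratio of kills per beetle period is her multiplier. If she lengthens the gaps, or her bugs store little, expect it to move closer to one.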